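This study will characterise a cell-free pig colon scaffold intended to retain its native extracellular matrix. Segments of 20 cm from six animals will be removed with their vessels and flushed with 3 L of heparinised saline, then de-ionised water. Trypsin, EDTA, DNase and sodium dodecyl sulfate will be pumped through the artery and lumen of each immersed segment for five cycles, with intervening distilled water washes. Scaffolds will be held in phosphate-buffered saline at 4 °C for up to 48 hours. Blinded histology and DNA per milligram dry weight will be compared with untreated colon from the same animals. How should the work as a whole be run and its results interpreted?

Let's start with where this kind of treatment works best: dense, collagen-rich tissues such as dermis and heart valves. It relies on the valuable material being insoluble and fairly resistant to protease, so that it stays while the cells wash away. Colon's submucosal collagen fits that description. Its mucosa, however, is a delicate mesh whose function also depends on basement membrane and proteoglycans.

What happens to those? Trypsin cuts the core proteins that anchor sulfated glycosaminoglycans, SDS disrupts their remaining associations, and the washes carry the fragments off. We are doing this five times, from both the vessels and the lumen, so little is sheltered. A small loss would be tolerable, but losing roughly half or more is plausible, along with bound growth factors and some laminin and fibronectin.

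Would we notice? DNA measures cell removal, and routine histology can show a convincing collagen outline after these components have gone. Both readouts could therefore look excellent while we miss the aim of retaining native matrix.

So we keep the paired design but measure matrix retention directly. We first pilot the process with samples after each cycle, assaying sulfated glycosaminoglycans, collagen and elastin, and staining with Alcian blue and for laminin and collagen IV. We verify SDS washout, since it interferes with dye-binding assays. We also record total dry mass and report amounts per segment or original length, because removing cells enriches whatever remains per milligram. Then we use the fewest cycles that leave no visible nuclei and less than about 50 ng of DNA per milligram dry weight.

After five cycles, we should expect a largely cell-free collagen scaffold that is substantially depleted of glycosaminoglycans. Low DNA and good architecture would support decellularisation and structural preservation only. If we need native composition, we should reduce trypsin and SDS exposure and confirm the improvement by assay.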